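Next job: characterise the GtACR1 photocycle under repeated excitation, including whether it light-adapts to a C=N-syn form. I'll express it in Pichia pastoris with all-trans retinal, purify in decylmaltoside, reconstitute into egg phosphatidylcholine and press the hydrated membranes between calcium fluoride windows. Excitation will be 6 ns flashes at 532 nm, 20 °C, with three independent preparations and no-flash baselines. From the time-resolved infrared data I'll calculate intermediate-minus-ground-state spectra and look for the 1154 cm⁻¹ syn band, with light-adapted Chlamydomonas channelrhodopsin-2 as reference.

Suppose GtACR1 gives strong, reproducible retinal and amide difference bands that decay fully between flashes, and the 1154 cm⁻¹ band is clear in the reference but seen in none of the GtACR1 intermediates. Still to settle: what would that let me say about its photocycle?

An absent band is informative only if syn retinal would have produced it. The marker comes from another protein, so it could shift in GtACR1 or be cancelled by an overlapping bleach. However, fingerprint vibrations are governed mainly by the geometry of the same retinal Schiff base, and a related binding pocket is likelier to move one by several wavenumbers than to remove it. Cancellation would have to persist across intermediates with different spectra and kinetics. Inspecting the neighbouring region is sensible, but a major hidden syn population is unlikely.

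The surrounding materials could also obscure or alter the reaction. Calcium fluoride transmits well at 1154 cm⁻¹, while lipid ester and phosphate bands, residual maltoside and water contribute essentially static absorption that subtracts out. Free retinal absorbs very little at 532 nm. Pressing can dehydrate a film and stall its cycle, but strong amide changes with complete recovery argue against that. The reference shows that the method can detect the marker.

Finally, the flashes both probe and adapt the sample. A very stable form made during the first few flashes could become part of the baseline. If it were photoactive, though, it should contribute its own difference bands, and if it were inactive, its accumulation should reduce the signal. Comparing the initial dark spectrum and earliest flashes with later ones would cover this remaining possibility.

The result would support a photocycle in which GtACR1 retains the C=N-anti configuration and returns to its starting state, with no detectable light-adapted syn branch of the kind seen in channelrhodopsin-2. That conclusion applies to these membranes under repeated 532 nm flashes at 20 °C. It would not exclude a minor syn fraction or different behaviour under intense continuous light, and retinal isotope labelling would be needed only for a stricter assignment.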